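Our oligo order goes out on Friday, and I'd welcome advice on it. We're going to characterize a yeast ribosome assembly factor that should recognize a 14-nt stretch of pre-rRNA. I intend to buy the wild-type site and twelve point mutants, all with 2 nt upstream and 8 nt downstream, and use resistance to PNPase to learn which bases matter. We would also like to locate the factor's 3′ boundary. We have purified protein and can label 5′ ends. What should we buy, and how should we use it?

Hold back the mutants until you have chosen their 3′ end. PNPase can digest a short, tailed site despite real binding. If that happened with your factor, wild type and mutants would all vanish and tell you nothing about the bases. Findings on this vary from lab to lab, so start with a small pilot.

1. Order your planned wild-type RNA, an otherwise identical one ending 0–1 nt after the site, and a nonbinding control. Mapping needs a tail, so add a separate RNA with 9 nt upstream and 12 nt downstream.
2. Incubate trace labelled RNA with 1.2 µg factor for 20 minutes on ice. Use 14 µL of 20 mM Tris-HCl pH 8.0, 100 mM KCl, 10% glycerol, 1 mM spermidine, RNase inhibitor and 2 mM each of DTT, MgCl₂ and sodium phosphate.
3. Add 0.2 µg PNPase for 30 minutes at 25°C, treating the trimmed and 8-nt-tailed RNAs in parallel.
4. On a 20% denaturing gel, measure full-length RNA against factor without PNPase, which accounts for nucleases in the preparation. Include the nonbinding RNA and a reaction with equal-mass BSA in place of factor. If RNA survives in either, adjust the assay first.
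5. Choose the trimmed format if it alone survives. Keep the tailed format if it survives or leaves a factor-dependent fragment. If neither works, confirm binding by gel shift, then try a longer site, less enzyme or Dis3.
6. For the boundary, preincubate the mapping RNA with 0.8 µg factor for 20 minutes on ice in 14 µL of 50 mM Tris-HCl pH 7.5, 100 mM NaCl, 4 mM DTT, 2 mM MgCl₂ and RNase inhibitor. Add 0.3 µg yeast Dis3 for 30 minutes at 30°C and size any factor-dependent fragment, allowing that the enzyme may stop a few nucleotides downstream of the site.

Buy the four pilot RNAs on Friday, then order the twelve mutants in the format that gives specific protection.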